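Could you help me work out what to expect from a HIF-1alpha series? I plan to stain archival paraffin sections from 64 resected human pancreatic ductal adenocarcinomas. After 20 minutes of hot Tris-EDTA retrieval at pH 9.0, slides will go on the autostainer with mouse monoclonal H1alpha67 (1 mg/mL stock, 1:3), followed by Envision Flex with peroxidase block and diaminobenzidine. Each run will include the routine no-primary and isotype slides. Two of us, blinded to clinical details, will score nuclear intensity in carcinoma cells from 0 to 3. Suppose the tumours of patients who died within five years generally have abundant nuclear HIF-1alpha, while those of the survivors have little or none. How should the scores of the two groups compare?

Let's start with what actually lands on the slide. A 1 mg/mL stock diluted 1:3 gives about 330 µg/mL of antibody. Monoclonals on paraffin sections usually work at roughly 1–10 µg/mL, so we are some thirty to several hundred times above that. A 1:3 dilution might suit a culture supernatant, but this is concentrated immunoglobulin.

What does the excess do? Specific sites are already near saturation at much lower concentrations, so we mostly add weak, off-target binding. After pH 9 retrieval and with sensitive polymer detection, we should expect brown cytoplasm, stroma and nuclei, including nuclei with little HIF-1alpha. Could we read through it? On a 0 to 3 scale, background only has to lift negative nuclei by one or two grades to erase most of the contrast, since the positives cannot rise above 3. At this concentration, that is likely.

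Would our controls warn us? The no-primary slide will be clean because it lacks the offending reagent. A routine isotype slide will probably look clean too, unless it is matched at 330 µg/mL, and even then it cannot reveal this clone's own cross-reactivity. Two blinded scorers could agree very well on the same artefact.

So we should expect both groups to score similarly high, probably mostly 2 to 3, with the real difference compressed or lost. That would wrongly suggest that HIF-1alpha is unrelated to survival. Before using the 64 cases, let's confirm the stock concentration and titrate from about 1:50 to 1:1,600 on fixed, embedded hypoxic and normoxic cell pellets and a few spare tumour sections, with a concentration-matched isotype. We want crisp nuclear staining in the positives and clean negatives. At that dilution, the patients who died should score higher than the survivors.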